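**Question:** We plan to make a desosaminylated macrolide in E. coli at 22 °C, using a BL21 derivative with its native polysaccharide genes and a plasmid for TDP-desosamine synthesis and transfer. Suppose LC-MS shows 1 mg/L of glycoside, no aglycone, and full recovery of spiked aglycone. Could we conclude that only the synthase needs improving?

**Best answer:** Most people would suspect aglycone lost in extraction, but your spike covers that. I'd look at the new pathway sharing a supply with established ones, since whatever one user takes is denied to another. On test strips using one antibody for both detection and capture, extra detector can fade the line, probably by filling sites that capture needs.

Your host's polysaccharide pathways consume desosamine's precursor. Adding sugar genes can also collapse polyketide output without leaving aglycone, for reasons unknown, so you could wrongly blame the synthase.

So no: complete conversion doesn't rule out a tenfold gain from better sugar supply. Grow a matched strain without the sugar genes, and divide your molar glycoside plus aglycone by its molar aglycone. If the ratio is far below one, delete rmlC, wecDE and vioAB where present, keep rmlA and rmlB, and select on absolute glycoside titre.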